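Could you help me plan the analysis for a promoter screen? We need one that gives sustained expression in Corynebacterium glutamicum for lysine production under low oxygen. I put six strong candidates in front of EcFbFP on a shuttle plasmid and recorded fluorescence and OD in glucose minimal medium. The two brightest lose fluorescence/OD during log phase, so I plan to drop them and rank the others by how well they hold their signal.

Dropping those two could cost you your best promoters. In E. coli on minimal medium, high EcFbFP expression can produce that pattern with no loss of promoter activity. Degradation is one cause, and running short of flavin may be another. Glucose is milder than glycerol, but is no guarantee. That evidence is narrow and may not carry over to your organism, so test it directly.

1. Above all, rebuild the candidates with iLOV and, separately, GFP, starting with the brightest two. Keep your plasmid, strain, and medium, and aerate well so that GFP matures.

2. Record iLOV at 450 nm excitation and 495 nm emission. It is dim, so subtract empty-vector fluorescence/OD carefully, and call the result c.

3. During each culture's exponential phase, regress ln(OD) and ln(c) on time to obtain μ and s. Rank by c(μ + s) within each reporter.

4. Reject a promoter for fading only if GFP also fades. Investigate disagreements by immunoblotting equal biomass at three exponential-phase times.

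5. Confirm the finalists by mRNA under low oxygen, where iLOV's accuracy still needs verification.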